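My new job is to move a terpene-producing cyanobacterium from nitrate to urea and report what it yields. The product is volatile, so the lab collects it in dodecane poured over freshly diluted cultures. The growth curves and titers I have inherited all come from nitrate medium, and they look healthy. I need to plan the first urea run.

Those curves only tell me that the cells tolerate dodecane on nitrate. On urea, the same layer can hold back a dilute culture, and the lost growth can cost more terpene than early trapping saves. My working plan is therefore to let the urea cultures grow for about 72 hours before covering them.

That interval rests on limited evidence from one strain, so I need my own check. On each nitrogen source, I will set up triplicates with solvent from the start, solvent from day three and no solvent. Urea carries two nitrogen atoms, so I will match each 1 mM with 2 mM nitrate.

Then I will divide growth under dodecane by growth without it in the same medium. A ratio well below one points to the solvent. If waiting leaves the ratio low, I will wait longer or inoculate more heavily. If immediate addition does no harm, I can keep our routine. The deciding number will be total terpene recovered per culture volume, including whatever I withdrew in samples.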